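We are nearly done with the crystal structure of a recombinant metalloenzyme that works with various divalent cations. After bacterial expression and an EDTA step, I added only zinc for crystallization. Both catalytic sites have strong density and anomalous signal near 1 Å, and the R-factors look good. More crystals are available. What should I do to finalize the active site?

Most people would build the metal they added, but manganese from the host can persist through EDTA and pass every check you describe. Identify the element first. Back-soak a crystal and measure its X-ray fluorescence, where manganese appears at 5.90 keV and zinc at 8.64 keV. Next, compare that crystal's anomalous maps at 0.98 and 1.305 Å, using identical phases and resolution. Crossing the zinc edge should shrink a zinc peak roughly fivefold but strengthen a manganese peak by about 60%. Other metals strengthen too, so let the spectrum decide among them before you finish refining.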